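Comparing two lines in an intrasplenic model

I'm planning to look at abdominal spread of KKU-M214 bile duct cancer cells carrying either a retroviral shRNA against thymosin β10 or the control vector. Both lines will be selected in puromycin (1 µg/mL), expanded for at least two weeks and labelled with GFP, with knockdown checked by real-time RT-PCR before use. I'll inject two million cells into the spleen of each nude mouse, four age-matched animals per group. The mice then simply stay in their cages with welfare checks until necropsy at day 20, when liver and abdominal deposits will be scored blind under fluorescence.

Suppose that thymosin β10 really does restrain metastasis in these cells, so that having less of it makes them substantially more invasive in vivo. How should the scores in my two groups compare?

Cells injected into the spleen drain through the portal vein and reach the liver within minutes. Much of the eventual burden depends on how many survive, leave the vessels and establish themselves over the next few days. More invasive cells should found more colonies and spread more readily into surrounding tissue.

The mice receive no puromycin, so it is reasonable to ask whether the knockdown will last. To erase the difference, it would have to disappear from most cells early, through silencing or rapid overgrowth by cells that have escaped it. That is unlikely here. The hairpin is integrated and inherited at each division, and you will have selected, expanded and checked the cells before injection. Retroviral silencing is usually gradual and partial over a period as short as 20 days. Escaping cells would need a large growth advantage to take over, and on your supposition they would be the poorer invaders. Seeding also happens while knockdown is strongest, and some later recovery of thymosin β10 would not remove deposits already formed. Fading might trim the difference, but it should not cancel or reverse it.

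Both lines share the selection, GFP labelling, cell dose and blind scoring, so the comparison is a fair one. With four mice per group, the size of the effect will be estimated only roughly, and individual scores may overlap, but a substantial increase in invasiveness should be visible.

The thymosin β10 knockdown group should therefore score higher than the vector controls at day 20, with more fluorescent liver deposits, a greater overall metastatic burden and probably more extensive spread elsewhere in the abdomen.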